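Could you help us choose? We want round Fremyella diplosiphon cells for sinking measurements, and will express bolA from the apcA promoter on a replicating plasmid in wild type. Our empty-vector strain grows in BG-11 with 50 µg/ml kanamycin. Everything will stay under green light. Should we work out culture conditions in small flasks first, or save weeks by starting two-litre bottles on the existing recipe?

Colour acclimation can change cell shape, but your constant green light takes care of that. I would look instead at borrowing a selection dose from a strain whose plasmid carries no cargo. Stronger selection probably favours cells with more plasmid copies, and if the cargo is harmful in excess, the most resistant cells also poison themselves.

Your cargo is BolA, so the existing recipe would leave you with bottles of lysed cells and nothing to measure.

Take the small flasks. This strain sustains only about 3.5 µg/ml kanamycin, less than a tenth of the empty-vector dose. Titrate down through that value, keeping a backup near 2 µg/ml, and run plasmid-free cells alongside to see whether selection still works. Subculture several times, since early growth can overstate the sustainable dose about fourfold. At each transfer, pellet a sample and look for the blue or pink supernatant that marks lysis. Fill the bottles at a dose that repeatedly gives growth without lysis and retains the plasmid.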